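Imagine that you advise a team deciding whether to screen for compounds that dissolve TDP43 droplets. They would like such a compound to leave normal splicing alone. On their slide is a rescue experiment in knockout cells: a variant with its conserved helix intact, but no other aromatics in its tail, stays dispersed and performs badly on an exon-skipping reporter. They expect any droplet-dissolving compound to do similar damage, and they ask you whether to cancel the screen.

Data like these arise when someone removes the residues that make a protein sticky and assumes that everything else important lies in the known motif. In TDP43, that assumption fails. Two tryptophans beside the helix help it skip exons, and replacing them harms splicing even while droplets persist. The slide therefore mixes two defects and cannot justify cancellation.

Ask the team to take the aromatic types one at a time. Have them convert only the tail's phenylalanines to serine, keeping the helix, tryptophans and tyrosine, and make a separate tryptophan mutant. They should check condensation at equal nuclear concentrations and with purified protein, with and without RNA. Then they should compare reporter activity at equal expression and examine native exons near physiological levels.

Expect the phenylalanine mutant to stay dispersed and keep most of its activity. If it does, this objection to the screen falls away. That would not show that a compound is safe. The evidence comes from one cultured line, so hits still need their own splicing tests, including in neurons.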